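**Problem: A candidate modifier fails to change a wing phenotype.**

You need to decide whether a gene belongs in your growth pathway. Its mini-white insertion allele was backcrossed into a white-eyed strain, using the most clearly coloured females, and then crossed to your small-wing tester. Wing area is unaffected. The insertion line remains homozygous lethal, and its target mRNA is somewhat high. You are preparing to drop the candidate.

**Possible cause:** Selection kept a darker, unrecorded insertion and lost the paler allele. Each can be lethal, and the wrong one can accompany increased target mRNA.

**Remedy:** Amplify the transposon–gene junction, using the source stock as a positive control. If your line is negative, backcross afresh, isolate all eye shades and genotype each before choosing. Repeat the wing cross with a junction-positive line that gives one shade, even if its mRNA is only about a quarter down. Evidence is too sparse to assume that pale always means correct.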